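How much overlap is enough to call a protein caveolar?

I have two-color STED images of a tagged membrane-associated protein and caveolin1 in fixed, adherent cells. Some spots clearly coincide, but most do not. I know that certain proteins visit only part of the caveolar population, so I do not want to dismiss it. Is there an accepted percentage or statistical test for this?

Most people would first shuffle the coordinates, perhaps add a uniform membrane marker, and accept any overlap that beats both. Unfortunately, proteins of clathrin-coated structures can pass those tests. Caveolae are often their immediate neighbors, 40–60 nm resolution blurs the boundary, and neither control reproduces that closeness. No percentage settles a weak case, because roughly 20% fits either a clathrin protein or a partner of selected caveolae. You need to see the clathrin.

Start by unroofing cells to eliminate signal from cytosol and vesicles. Spray 2% paraformaldehyde from a 19-gauge needle over cells bathed in 70 mM KCl, 30 mM HEPES (pH 7.4), 5 mM MgCl2, and 3 mM EGTA, and finish fixing in 4% paraformaldehyde.

Put three labels on one coverslip. An Atto647N nanobody for a GFP tag and rabbit anti-caveolin1 with Alexa594 both deplete at 775 nm. Mouse anti-clathrin heavy chain with Alexa488 depletes at 592 nm. Make matching coverslips with cavin1 and dynamin2 to learn what true and neighbor-derived overlap look like on your system.

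Give every caveola a yes or no for above-background signal within about 75 nm of its center, and examine the clathrin coats out to their borders. Then comes the decisive part: report the positive fraction separately for caveolae close to clathrin and for isolated ones. Draw the line initially 100–150 nm from the coat edge. This safeguard has not been validated, so see whether your conclusion survives other distances.

Next, average about 100 centered caveolae and compare your protein's radial profile with that of caveolin1, keeping the individual images in view because averages dilute subsets.

Your protein qualifies if it tracks caveolae, stays on isolated ones, and outscores both shuffling and dynamin2. Back that up with endogenous staining. If overlap occurs only next to clathrin, treat it as unresolved and correlate STED with platinum replica electron microscopy.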